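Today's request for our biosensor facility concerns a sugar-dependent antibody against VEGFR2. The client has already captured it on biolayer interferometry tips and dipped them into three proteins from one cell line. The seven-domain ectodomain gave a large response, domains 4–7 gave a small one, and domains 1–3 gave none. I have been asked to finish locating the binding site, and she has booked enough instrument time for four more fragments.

Four slots presumably means domains 4 through 7. I need seven, because silence from domains 1–3 does not clear its members. One could bind well once separated, despite coming from identical cells. That possibility belongs to the constructs, so using tips instead of plates does not remove it. The precedent is slim, and I cannot predict a winner.

I will run every domain with her three original proteins, matching antibody loading and subtracting reference tips. Control antibodies will check each domain, though only at their own epitopes. Response depends partly on analyte size, so I must not dismiss small domains for giving small shifts.

A responding domain then earns a complete set of single N-glycan site knockouts, complex sites as well as oligomannose ones. I will plot response at a fixed time against concentration, integrate, and divide by the unmutated domain's area. Reductions give me suspects.

I also need a second booking for ectodomains lacking those sites, alone and in combination, or lacking the domain. If they respond normally, I may be seeing compensation or a fragment-only interaction, and cannot claim the site.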